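When does a signal overstate its source? Activity of the enzyme Sirt4 is often inferred from cofactor breakdown. One peptide substrate also stimulates breakdown without being converted, so the assay reports product that was never made.

In yeast, staining for the protein RPA indicates how far broken DNA has been cut back. Clumps of unknown nature stain too, and should inflate the estimate from a whole nucleus. Each signal has a second contributor.

Exercise

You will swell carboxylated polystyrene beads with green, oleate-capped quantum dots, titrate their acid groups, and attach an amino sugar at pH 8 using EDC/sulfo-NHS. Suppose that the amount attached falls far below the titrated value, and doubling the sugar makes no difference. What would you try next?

Solution

The benchmark is a sum, and a sum assigned to one component exaggerates it. Groups that titrate without coupling match the wasted cofactor and the clumps, so even a completed reaction could look like a failure.

Here the desired component also shrinks. The dots lodge at the surface, probably masking carboxyls while their ligands add titratable acid. Capacity can sink to a third while titration goes up, so dot-free beads are no substitute benchmark.

Determine what the loaded beads can actually couple. React 5 mg of activated beads overnight with excess N-APPA, a cleavable amine reporter. Wash, treat with 4 mM TCEP for 45 minutes, and read the bead-free supernatant at 343 nm. Include a no-EDC control, and judge the sugar yield against this capacity.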